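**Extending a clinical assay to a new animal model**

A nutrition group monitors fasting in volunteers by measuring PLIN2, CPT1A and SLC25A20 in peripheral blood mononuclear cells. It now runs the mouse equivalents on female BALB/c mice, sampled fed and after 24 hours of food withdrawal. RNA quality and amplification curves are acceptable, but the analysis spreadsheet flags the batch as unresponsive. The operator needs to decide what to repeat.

**Check the pass rule first.** The spreadsheet assumes that human PPARα markers also rise in mice. In male C57BL/6 mononuclear cells, a 24-hour fast instead lowers Plin2 without clearly raising Cpt1a or Slc25a20. The flag therefore cannot establish failure.

**Repeat the qPCR with different targets.** Test for reduced Srebf1, Insig1 and Scd1, which signals the SREBP-1 repression that accompanies low insulin.

**Validate before rewriting the rule.** Evidence for this panel is sparse, comes from young C57BL/6 males, and has had mixed agreement from other groups. Your sex and strain need their own pilot.

1. Draw fed blood two hours into the light period, and fasted blood at the matching time about a week later.
2. Establish that glucose, insulin and weight fell while β-hydroxybutyrate rose.
3. Ensure that baseline transcripts are abundant enough to show a loss.
4. Obtain ΔCt by subtracting mean reference Ct from target Ct, then calculate fold change as 2^(fed ΔCt − fasted ΔCt).

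Adopt the panel if all three ratios fall below one at group level.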